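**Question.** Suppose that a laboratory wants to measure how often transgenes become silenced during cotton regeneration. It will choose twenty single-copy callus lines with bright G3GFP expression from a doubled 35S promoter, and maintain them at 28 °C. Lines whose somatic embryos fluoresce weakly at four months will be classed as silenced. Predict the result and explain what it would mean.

**Model answer.** The baseline and final readings come from different cell types. A reporter's brightness can change with differentiation, so a drop need not mean that its gene has been switched off.

Here, many lines will probably give pale embryos, and the silencing rate is likely to be overstated. This prediction comes from experience with G3GFP in cotton, and its cause remains unknown. Equally conspicuous in callus, sfGFP and Clover stay bright in four-month embryos with the same vector and promoter. The variant is thus a better first suspect than a general shutdown of doubled 35S.

The laboratory should measure silencing with sfGFP or Clover, confirming brightness after differentiation in several independent lines. It should compare stage-matched embryos at fixed settings, subtract empty-vector background, and examine weak lines by PCR and western blot before classing any as silenced.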